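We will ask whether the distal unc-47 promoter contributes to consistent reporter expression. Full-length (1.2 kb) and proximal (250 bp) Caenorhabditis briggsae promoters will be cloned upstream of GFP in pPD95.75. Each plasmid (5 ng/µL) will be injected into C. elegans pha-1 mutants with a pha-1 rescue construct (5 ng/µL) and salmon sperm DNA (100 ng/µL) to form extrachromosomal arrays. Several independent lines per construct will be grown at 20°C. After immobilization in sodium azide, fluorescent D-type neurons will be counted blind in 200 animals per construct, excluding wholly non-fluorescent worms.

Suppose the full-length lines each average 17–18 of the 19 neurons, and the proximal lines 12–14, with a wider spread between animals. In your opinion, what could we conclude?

My first thought is that extrachromosomal arrays are lost during cell division, so a dark neuron might simply lack the transgene. Selection with pha-1 requires the array in the pharynx, but doesn't guarantee it in every D-type neuron. Could that produce the gap? The proximal arrays would have to be consistently less stable, leaving about six neurons dark instead of one or two. Both constructs share the same backbone, concentration and carrier, and several independent lines of each agree. I'd expect mosaicism to add scatter to both groups, but it is unlikely to sort the lines so cleanly by promoter. Chance differences in copy number are unlikely for the same reason.

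Next I wonder what the wider spread adds. Counts are capped at 19, so a group near that ceiling has little room to vary. As a rough calculation, if neurons scored positive independently, a mean of 17.5 would give a standard deviation of about 1.2, and a mean of 13 about 2.0. A weaker promoter that leaves some cells below the detection threshold could therefore lower the count and widen the spread together. That is a realistic explanation of how the distal sequence acts, but it would still mean that the sequence is needed for reliably visible expression.

I would conclude that the distal 950 bp or so of the C. briggsae promoter contributes to consistent, detectable reporter expression in C. elegans D-type neurons. The proximal 250 bp is sufficient for expression in many of these cells, but gives a less complete and less reproducible pattern. I'd stop short of claiming that the distal region buffers noise independently of expression strength. For that, I'd measure per-neuron intensity, ideally from single-copy insertions at one site, and compare variability at similar mean brightness.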